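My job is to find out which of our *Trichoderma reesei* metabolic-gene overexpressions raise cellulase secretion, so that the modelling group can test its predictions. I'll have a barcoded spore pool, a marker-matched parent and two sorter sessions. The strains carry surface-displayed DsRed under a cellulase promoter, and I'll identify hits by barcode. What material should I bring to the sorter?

I'm asking what limits output, and that depends on how much output is being demanded. A bottleneck goes unnoticed at low flow. Human cells depleted of one export protein show little delay unless they make abundant cargo, probably because a sister protein manages small amounts.

Germlings induced for 13 hours would be easiest, but they're probably my low-cargo cells. The pool could look parental, and I'd tell the modellers that correct predictions had failed.

So I'll induce pregrown mycelium on 2% cellulose for about 72 hours and bring protoplasts, with the parent treated alike. Removing the wall leaves enough DsRed to sort on. I'll collect the tail beyond the parent into medium with 1 M sorbitol, allowing for two-thirds dying, and confirm hits in flasks. If there's no tail, the second session gets a later harvest.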